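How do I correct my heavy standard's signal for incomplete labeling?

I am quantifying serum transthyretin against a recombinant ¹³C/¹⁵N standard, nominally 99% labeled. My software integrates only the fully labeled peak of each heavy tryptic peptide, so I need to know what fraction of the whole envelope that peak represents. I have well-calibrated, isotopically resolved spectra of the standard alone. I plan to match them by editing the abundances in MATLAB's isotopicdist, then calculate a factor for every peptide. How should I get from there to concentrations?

Change the simulator first. Near full enrichment, isotopicdist with only its abundances edited can misplace peptide peaks by more than 5 ppm, and intact protein peaks by more than 15 ppm, so your simulation may be less accurate than your data. The evidence is limited and the cause unconfirmed, so use the check in step 2 and avoid any fixed correction.

Your factors depend on both enrichments, which can trade off to give almost identical envelopes. What mainly separates them is the 6.3 mDa difference between their isotope shifts, and matching at even 2–5 ppm admits wrong pairs.

1. Simulate with a direct centroid calculator such as emass or js-emass.

2. Take the unlabeled monoisotopic mass and add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. A simulation at 100% should agree well within 1 ppm. At working enrichment, its mean mass should equal the sum of the abundance-weighted atomic masses.

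3. Choose large, intense peptides and confirm that their measured fully labeled peaks agree within 1 ppm. If your data cannot manage that, determine one enrichment independently and fit the other.

4. Search a grid of ¹³C and ¹⁵N abundances, refining to steps of 0.1 percentage point. Scale both patterns to a maximum of 100, match peaks within 1 ppm, and give unmatched simulated peaks an observed intensity of zero.

5. Minimize RMSE = √mean[(simulated − observed)²]. Look for a compact well below about 10, away from the grid edge. An overly broad envelope or excess low-mass tail suggests mixed enrichment, in which case you should report a range.

6. Simulate each assay peptide at the fitted enrichments and calculate f, the fully labeled peak's share of the total abundance. Divide the heavy area by f. The concentration is the whole-envelope light area divided by this corrected heavy area, multiplied by the spike concentration.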